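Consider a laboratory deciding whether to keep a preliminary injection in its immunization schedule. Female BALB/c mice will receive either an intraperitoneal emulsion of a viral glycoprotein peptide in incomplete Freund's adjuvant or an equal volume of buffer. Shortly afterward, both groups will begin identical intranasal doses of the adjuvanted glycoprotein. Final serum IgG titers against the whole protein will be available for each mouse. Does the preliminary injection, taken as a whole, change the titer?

The meaning of a priming comparison depends on what the reference animals receive. When they receive an unrelated peptide, the baseline can move. At least one such peptide lowers the anti-protein titer about threefold in this regimen, making an ineffective test peptide look beneficial. Experiments of that kind need an adjuvant-only group carried through all the immunizations.

Here the reference mice receive buffer. Whatever causes the suppression, a control peptide cannot lower titers in animals that never get one. Incomplete Freund's adjuvant alone does not detectably change this readout in this regimen, and the question concerns the whole injection anyway. The ordinary two-group analysis is therefore appropriate.

First, assign mice to the groups at random, and keep the protein doses and bleeding dates identical.

Second, titrate all final sera against the whole protein with the same endpoint definition, placing samples from both groups on each plate.

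Third, take the base-ten logarithm of each titer, using one value per mouse.

Fourth, compare the groups by one-way ANOVA, which with two groups is equivalent to the pooled t test. Calculate the difference in means, primed minus buffer, and its confidence interval.

Fifth, raise ten to the power of that difference and of each confidence limit. This gives the ratio of geometric mean titers and its interval.

Finally, interpret the ratio. An interval wholly above one indicates an increase, and one wholly below indicates a decrease. A narrow interval around one indicates little change, while a wide one spanning it calls for more animals.

The conclusion applies to the injection as a whole, since crediting an increase to the particular peptide would require adjuvant-only and control peptide groups. For the scheduling question, use the buffer group as the baseline and report the ratio without adjustment.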